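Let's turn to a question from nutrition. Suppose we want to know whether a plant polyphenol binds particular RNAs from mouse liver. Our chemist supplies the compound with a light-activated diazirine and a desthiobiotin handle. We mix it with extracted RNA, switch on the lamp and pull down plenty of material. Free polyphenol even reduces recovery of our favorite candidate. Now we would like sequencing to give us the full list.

Before you sequence, ask what chose those RNAs. The handle and its tether may have their own slight affinity, and your lamp has just made it irreversible. Your candidate can compete beautifully and still vanish in that crowd. So use a tiny alkyne during illumination, and click desthiobiotin on when the light is off. You'll give up something like half your material, and you should. Then measure enrichment against the same alkyne probe minus the polyphenol. We know this from very little evidence, so check unrelated liver transcripts by qPCR too.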